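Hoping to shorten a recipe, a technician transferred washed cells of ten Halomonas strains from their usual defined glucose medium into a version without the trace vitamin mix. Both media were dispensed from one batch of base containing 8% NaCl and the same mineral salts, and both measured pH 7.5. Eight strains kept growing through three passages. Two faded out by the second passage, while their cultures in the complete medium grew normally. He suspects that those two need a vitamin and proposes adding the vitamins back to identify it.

The usual first move is to add back what was removed, and here that is right. Failure after a medium change can mislead when the base itself changes, as from Marine Broth to LB, because Halomonas may then need a different NaCl concentration. His two media came from the same batch of base, and trace vitamins contribute negligible salinity. There is no reason to screen salt levels first.

He can proceed as proposed.

1. Prepare one batch of base and divide it into complete medium, vitamin-free medium and a series in which each version lacks just one vitamin. Keep the others at their usual concentrations.
2. Grow both strains in complete medium, then wash them in vitamin-free base to limit carryover. Include one of the eight unaffected strains to show that the new base supports growth.
3. Inoculate replicates at OD600 0.05 and incubate at the usual temperature, with uninoculated blanks for each medium.
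4. Read until the complete-medium controls reach stationary phase, and leave the negative cultures longer to catch slow growth. Compare maximum OD600 and growth rate, taken as the slope of ln(OD600) against time across at least two hours of exponential growth.
5. Carry every condition through three passages, since stored vitamins can sustain the first one.
6. Where an omission stops growth, add that vitamin alone to the vitamin-free medium. If several omissions matter, add those vitamins together. If no single omission matters, test single additions and then combinations.
7. Confirm restored growth by subculturing in the same supplemented medium.

Once an addition reliably restores growth, he can report the requirement, stating the base medium and NaCl concentration in which it was shown. Until then, the two strains should stay on the complete recipe, while the other eight can use the shorter one.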